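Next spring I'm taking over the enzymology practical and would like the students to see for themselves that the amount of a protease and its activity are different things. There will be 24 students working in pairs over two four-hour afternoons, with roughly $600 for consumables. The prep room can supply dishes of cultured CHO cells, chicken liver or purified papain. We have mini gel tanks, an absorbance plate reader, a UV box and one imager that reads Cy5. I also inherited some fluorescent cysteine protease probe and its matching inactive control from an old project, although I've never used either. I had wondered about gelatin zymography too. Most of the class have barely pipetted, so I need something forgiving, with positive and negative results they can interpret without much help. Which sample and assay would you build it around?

I'd use papain with the colorimetric substrate BAPNA, plus a Coomassie gel: equal bands, but only active enzyme turns yellow. It should fit your budget.

1. On day one, pairs split cysteine-activated papain (about 1 mg/ml, pH 6.5, with EDTA) and treat half with 100 µM E-64 for 15 minutes.
2. They mix 50 µl of each, or buffer, with 150 µl of 1 mM BAPNA and read at 405 nm after 30 minutes.
3. On day two, they run 5 µg of each and use a rapid stain. Add E-64 to both before heating, or papain digests itself.

Rehearse once to adjust the enzyme amount. If your probe is Cy5 and labels papain in rehearsal, add it as a demonstration. I'd skip zymography, since refolding makes it less forgiving.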